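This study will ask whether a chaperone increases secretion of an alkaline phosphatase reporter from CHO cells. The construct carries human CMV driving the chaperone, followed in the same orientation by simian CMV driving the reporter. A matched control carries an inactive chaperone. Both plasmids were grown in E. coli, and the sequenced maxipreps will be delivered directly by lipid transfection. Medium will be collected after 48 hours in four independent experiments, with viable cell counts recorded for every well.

The analysis will compare the constructs as designed, using equal amounts of transfected DNA.

This promoter arrangement is a concern when it is amplified in an adenoviral vector. There, human and simian CMV can recombine despite their modest identity, and the intervening gene can be largely lost within a few passages. Here, the sequenced plasmid preparations go straight into cells and no virus is grown. Even duplicate CMV promoters can propagate stably in bacterial plasmids, and the sequencing covers the material actually being used. Routine plasmid checks are therefore sufficient, with no promoter replacement or correction for gene retention.

We will subtract the signal of mock-transfected medium, confirm that readings lie in the assay's linear range and divide activity by viable cell number. Replicate wells will be averaged within each experiment. We will then calculate the log ratio of active chaperone to control for each of the four experiments. The mean and its 95% t interval, with three degrees of freedom, will be back-transformed and reported as the fold change in secreted activity.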